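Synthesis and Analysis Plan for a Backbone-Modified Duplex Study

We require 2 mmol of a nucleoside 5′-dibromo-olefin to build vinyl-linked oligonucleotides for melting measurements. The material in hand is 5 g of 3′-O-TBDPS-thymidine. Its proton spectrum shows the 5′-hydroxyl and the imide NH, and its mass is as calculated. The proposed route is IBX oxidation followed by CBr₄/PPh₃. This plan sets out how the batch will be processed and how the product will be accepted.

Whether this sequence tolerates a free imide NH depends on the nucleoside. With 2′-O-methyluridine or 2′-fluorouridine, it can give mainly an unproductive polar compound, possibly because the 2′-substituent favors a pucker that lets uracil reach the aldehyde. Those substrates need N3 benzoylated before the 5′-hydroxyl is freed and oxidized. Ours is thymidine, which has no 2′-substituent and reacts satisfactorily with its base unprotected. We will therefore use the direct route as proposed.

1. We will begin with a small portion to check the reagents and obtain a working yield. The alcohol will be heated with IBX (2.5 equivalents) in acetonitrile for two hours, using an 85 °C bath behind a shield.
2. The suspension will be chilled and filtered, and the filtrate concentrated and coevaporated with dry acetonitrile. The aldehyde will go forward without purification.
3. CBr₄ (2 equivalents) and PPh₃ (4 equivalents) will be combined in dichloromethane and held at 0 °C for 30 minutes. We will introduce the aldehyde dropwise and stir at room temperature for two hours, following progress by TLC.
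4. After an aqueous workup, phosphine oxide will be precipitated in cold ether. The soluble material will be purified on silica with hexane and ethyl acetate.
5. We will accept the product if its proton spectrum contains the new vinyl doublet and no aldehyde signal, and its mass spectrum shows the 1:2:1 pattern of two bromines at the calculated mass. The imide NH should still be present.
6. The two-step yield will be calculated as moles of isolated product divided by moles of starting alcohol. Dividing the 2 mmol target by this fraction, with a margin for handling, will set the size of the main run.

If recovery is poor, we will examine the ordinary causes, including incomplete oxidation, wet solvent and aged reagents. Accepted material will proceed to reduction to the vinyl bromide.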